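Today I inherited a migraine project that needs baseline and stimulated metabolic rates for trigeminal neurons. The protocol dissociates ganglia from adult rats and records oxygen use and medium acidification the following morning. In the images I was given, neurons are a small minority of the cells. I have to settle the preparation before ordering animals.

Flux reflects each cell's activity, so a few huge neurons can outweigh many small glia, even in acid output. That can make purification needless in overnight dorsal root ganglion cultures, but I must test it for trigeminal tissue. Soon after seeding uncoated wells, I will wash the poorly adhering neurons out of some. Next morning I will assay both sets and stain to confirm that the other cells stayed. If both washed-well rates, scaled to the mixed wells' non-neuronal count, are too small to explain our effects at rest or under stimulation, I will skip purification.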